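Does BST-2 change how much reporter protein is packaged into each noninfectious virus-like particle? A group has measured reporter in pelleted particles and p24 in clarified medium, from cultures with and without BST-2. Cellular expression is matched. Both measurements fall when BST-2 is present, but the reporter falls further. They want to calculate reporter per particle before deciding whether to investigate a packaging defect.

Dividing reporter by medium p24 is customary, but it counts free antigen as particles. Let P be particle p24, S free p24, and f = P/(P + S). For reporter R,

R/(P + S) = f × R/P.

Tethering lowers P but may spare S, so f falls and mimics defective packaging. The medium ratio is thus a probable lower bound: sixfold less p24 might hide thirtyfold fewer particles.

Reports conflict, so measure f in both conditions by pelleting through 20% sucrose and checking recovery. Then compare R/P, assuming similar Gag content and processing per particle.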